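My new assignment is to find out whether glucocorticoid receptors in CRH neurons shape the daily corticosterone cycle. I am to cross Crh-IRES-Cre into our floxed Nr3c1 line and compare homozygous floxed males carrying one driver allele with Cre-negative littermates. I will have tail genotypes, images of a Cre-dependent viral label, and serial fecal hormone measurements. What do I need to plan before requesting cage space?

First I need to know that the receptor is gone. With floxed Bmal1 in C57BL/6JN males, one copy of this driver leaves the protein in paraventricular CRH neurons. Two copies remove it and roughly halve the corticosterone amplitude in constant darkness. Nobody knows why one falls short. Results differ between labs, and the effect isn't established for Nr3c1, so I have to look in my own mice. Otherwise I could call the receptor dispensable while it is still there.

My viral label won't settle this, since one copy switches on reporters even where BMAL1 persists.

I'll start by genotyping the wild-type and knock-in Crh alleles, then breed a small set of floxed males with zero, one and two copies. Colchicine reveals CRH cell bodies, so I'll give 1 µl per side at 1 µg/µl into the lateral ventricles 24 hours before perfusion. I'll perfuse everyone at the same circadian time, co-stain CRH and the receptor, and count the fraction of CRH neurons still positive. Neighboring cells should keep their signal.

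If I need two copies, I also need Crh(Cre/Cre) males with unfloxed Nr3c1, or I could mistake a knock-in effect for receptor loss. Such mice have CRH neuron counts like those of heterozygotes. Their apparently normal hormone rhythms and locomotion rest on very little, so I'll raise enough to judge. I'll pool controls only if all retain the receptor and have similar rhythms.

To measure the free-running rhythm, I'll allow at least a week of habituation in a light cycle and 24 hours of darkness, then collect every four hours for three days. I'll extract daily amplitude and peak time mouse by mouse, since averages hide scattered peaks. Any defect could involve CRH cells outside the hypothalamus too.

I'll request staining cages first. Good deletion with one copy means I stay heterozygous, and deletion only with two means I use two. If both fail, or the homozygous controls are abnormal, I switch strategy.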